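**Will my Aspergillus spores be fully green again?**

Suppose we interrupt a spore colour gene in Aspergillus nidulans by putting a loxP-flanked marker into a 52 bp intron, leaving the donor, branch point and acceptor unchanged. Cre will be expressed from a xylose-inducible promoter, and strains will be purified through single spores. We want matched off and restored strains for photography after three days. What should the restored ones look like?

**Best answer**

Notice how large the permanent addition is relative to the element receiving it. A short stretch of RNA can keep all its recognition signals and still work poorly, probably because the distances and structure between them matter too.

Excision will leave your intron at 86 bp or more, including inverted repeats that could pair up near the splice signals. I would suspect slower or weaker greening, which you might blame on incomplete excision. That is an extrapolation from limited Fusarium evidence, and findings elsewhere are mixed.

A loxP scar can cost a gene much of its function from within a short intron, yet do little harm just ahead of the start codon. Since the whole cassette can silence from both positions, I'd build yours about 7 bp upstream of a well-supported start codon. Delete nothing, and write out the excised allele to make sure it introduces no ATG.

Before taking photographs, verify that the disrupted strain loses its colour. Then spot equal numbers of spores from that strain, the wild type and several genotyped excisants, and record when each turns green and how strongly.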